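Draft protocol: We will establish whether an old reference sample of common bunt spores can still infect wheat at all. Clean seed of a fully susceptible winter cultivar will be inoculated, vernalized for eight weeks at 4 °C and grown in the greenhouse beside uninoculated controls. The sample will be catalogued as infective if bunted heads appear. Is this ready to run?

Comments: The hosts are artificially reared, and that often makes organisms easier to overwhelm. Heartworm larvae from culture, probably being frail, yield to far less drug than larvae from animals. With bunt, this regime can inflate incidence and make a useful resistance gene appear defeated.

Incidence may well be inflated here too. However, no gene is being judged and no percentage threshold applied. Dead spores cannot infect even the most vulnerable plant, so extra susceptibility cannot create a false positive. Proceed as drafted.

1. Coat the seed at about 0.75 g of spores per 100 g, handling the controls separately.
2. Vernalize both groups and grow them to maturity.
3. Record the sample as infective if inoculated plants bear bunted heads and the controls bear none.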